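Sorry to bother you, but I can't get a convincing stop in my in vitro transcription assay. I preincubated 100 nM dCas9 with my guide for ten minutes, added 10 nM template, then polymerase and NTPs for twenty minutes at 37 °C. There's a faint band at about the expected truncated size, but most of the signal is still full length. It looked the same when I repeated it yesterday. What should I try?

The first thing I'd check is the orientation of your target. dCas9 blocks strongly when the guide pairs with the non-template strand, so that polymerase meets the PAM side first. The other way round, much of it reads through. If your spacer reads the same as the transcript, flip the target or choose a new guide: find a CCN on the non-template strand and use the reverse complement of the next 20 bases. If you need to keep the leaky orientation, remove any unpaired 5' leader from the guide, since it can help E. coli polymerase dislodge dCas9 from that side.

If the orientation is right, work through these:

1. The template may not be fully bound. It sounds as though polymerase goes in straight after the DNA, so give the RNP 20 to 30 minutes with the template at 37 °C first, with 5 to 10 mM magnesium. Run some on a native gel and look for a nearly complete shift.

2. Multiple rounds may be exaggerating read-through. Free templates keep making full-length RNA, while blocked ones may yield only one short transcript. With E. coli polymerase, form open complexes, then add NTPs with about 20 µg/ml rifampicin and stop after five minutes.

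3. You may have little active RNP. If the shift is poor, check the guide on a urea gel, refold it by heating to 90 °C for two minutes and cooling, and use a twofold excess over dCas9. Try 100 and 300 nM protein. Cutting by active Cas9 is a good check of the guide and PAM.

4. If you are using T7 polymerase, expect a leakier block. Rifampicin won't work on it, so use less enzyme and sample at two to five minutes.

For the next gel, I'd run no dCas9, dCas9 without guide, and prebound RNP on both orientations. That also confirms the faint band is a real stop. If binding is complete and it still leaks, try another guide.

With body labelling or staining, shorter RNAs look fainter, so divide each band's intensity by its length before judging the block.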